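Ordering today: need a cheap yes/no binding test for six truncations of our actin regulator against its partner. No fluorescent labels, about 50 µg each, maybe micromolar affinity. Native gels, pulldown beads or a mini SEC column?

Order the pulldown beads, assuming the partner has a tag that the truncations lack. They are cheap, use a few micrograms per test and let you run all six together. Choose resin to match the tag, or NHS-activated agarose if the partner is untagged.

Micromolar complexes can fall apart during washing, so read the supernatant as well. Put enough partner on the beads to give 10 to 20 µM in a 30 µL reaction, add truncation at 1 to 2 µM, and incubate for 30 minutes. Spin, then compare equal volumes of supernatant on a Coomassie gel. A binder will be depleted relative to control beads. For a 30 kDa fragment, that costs only 1 to 2 µg. Wash the beads twice, quickly and cold, and run those too.

Include full-length protein as the positive control and tag-only or blocked beads for every truncation, since fragments can be sticky. Spin the proteins beforehand so that precipitate doesn't masquerade as binding.

Native gels are a reasonable backup if the partner is scarce, but weak complexes smear and basic fragments may not enter. I'd skip the SEC column, because dilution makes false negatives likely at this affinity. If the partner is F-actin itself, use cosedimentation instead, at about 100,000 g for 30 minutes with a control lacking actin.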